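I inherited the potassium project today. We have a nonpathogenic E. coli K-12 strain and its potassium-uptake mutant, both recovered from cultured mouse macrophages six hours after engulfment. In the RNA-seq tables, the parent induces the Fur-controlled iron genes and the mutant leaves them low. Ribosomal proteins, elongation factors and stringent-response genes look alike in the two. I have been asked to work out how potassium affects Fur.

The usual move would be to take the normal housekeeping transcripts as proof of active cells and start dissecting Fur, but those numbers are relative abundances and do not measure synthesis. A mutant that had gone quiet would miss the iron response simply because that is what the parent turns on. I need to know whether it can induce anything at six hours.

I'll put anhydrotetracycline-inducible GFP into both strains and check induction in medium. Constitutive GFP would mislead me, because protein made before engulfment lingers.

Then I'll pulse separate wells at one hour and six hours, each with vehicle controls. Two hours at 300 ng/mL is a reasonable starting point in macrophages. I can't skip the early pulse, since without it a dark mutant might just mean that the inducer never arrived.

I'll count all bacteria by antibody staining, set the GFP cutoff from vehicle wells, and divide positive by total cells for each biological replicate. Only a minority may light up even in the parent, so the time-matched parent is my benchmark. I also need colony counts from parallel wells, as macrophages kill K-12 and dead cells won't glow.

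If the mutant responds early, stays viable and is dark later, I'll call it quiescent. If it still responds, Fur or a different local environment deserves attention. If the parent doesn't respond, I have learned nothing.

Two checks follow. I'll delete fur in both backgrounds and measure a target transcript in medium and in macrophages. If the double mutant is derepressed in medium but stays low inside cells, Fur isn't responsible. I'll also add potassium and, separately, restore the transporter, watching expression and growth. Rescue would point to shortage without establishing a regulatory link.

The evidence for this behavior comes from just one species, so it remains a hypothesis here. For now my slide will say only that the iron regulon is under-expressed.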